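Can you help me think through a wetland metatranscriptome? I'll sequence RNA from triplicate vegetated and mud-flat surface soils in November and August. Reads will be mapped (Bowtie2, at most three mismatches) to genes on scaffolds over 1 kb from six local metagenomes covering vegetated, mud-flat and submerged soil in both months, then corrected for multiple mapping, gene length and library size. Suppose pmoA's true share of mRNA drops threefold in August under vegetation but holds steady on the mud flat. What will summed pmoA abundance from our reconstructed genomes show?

Let's write our signal as pmoA's true share of the transcripts multiplied by the fraction that our reference captures. If that fraction is similar in both months, it cancels from the seasonal ratio.

It could change if August favours methane oxidisers that we failed to assemble or bin. Three mismatches in a 100–150 base read demands roughly 97–98% identity, so divergent relatives would be lost. But to fake a threefold fall, capture would have to drop from, say, 90% to 30%, and only under vegetation. Our metagenomes cover both months and both habitats, and the dominant contributors are usually abundant enough to be represented. A more modest slip from 90% to 75% would turn threefold into 3.6-fold, leaving the reading intact. Since pmo operons can bin poorly, we can compare our sum with pmoA on unbinned scaffolds, but nothing here points to a large seasonal bias.

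Could we run out of counts? As a rough illustration, a million mapped mRNA reads with pmoA at 0.1% gives 1,000 reads, falling to about 330. Counting noise is then 3–6%, against a 67% decline. Even tenfold fewer reads would show it, and pmoA is typically among an active methanotroph's most abundant transcripts.

Closely related pmoA copies will also compete for reads. That can blur which genome gets the credit, but once we apportion those reads and sum across genomes, the total changes little. Gene length is constant between months, and library normalisation gives us a relative share, which is the quantity we supposed had changed.

We should therefore see summed pmoA under vegetation fall in August to roughly a third of its November value, while staying about level on the mud flat. That describes pmoA's share of transcription, without by itself giving a methane oxidation rate.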